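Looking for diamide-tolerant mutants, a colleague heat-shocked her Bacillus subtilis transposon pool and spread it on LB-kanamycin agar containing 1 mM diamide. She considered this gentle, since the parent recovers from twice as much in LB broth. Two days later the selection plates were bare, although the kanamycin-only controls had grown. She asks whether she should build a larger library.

She should keep the library and lower the dose. Even a fifth of the broth concentration can prevent colonies, probably because liquid cultures jointly use up diamide while agar keeps resupplying it to isolated cells. She should repeat her exact pretreatment and inoculum on fresh kanamycin plates containing 0, 50, 100, 200, 300 and 400 µM, choosing whichever gives separate colonies without satellites at 40 hours. Roughly 200 µM is a reasonable expectation, but halving it may admit satellites and doubling it may stop everything. Incubating the old plates longer risks spontaneous mutants.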